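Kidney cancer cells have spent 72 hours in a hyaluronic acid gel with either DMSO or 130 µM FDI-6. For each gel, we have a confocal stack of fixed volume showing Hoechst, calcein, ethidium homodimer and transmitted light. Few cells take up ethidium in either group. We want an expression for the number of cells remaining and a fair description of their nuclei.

Most people would first count Hoechst objects, so consider what produces them. Among N cells, let a fraction f have no detectable nucleus and a fraction g have nuclei broken into k pieces on average. The rest contribute one object each. The object count is therefore

H = N(1 − f − g) + Ngk = N[1 − f + g(k − 1)].

At high FDI-6 doses, f can reach about one half, although this may not carry over to other cultures. Even perfect regrouping of fragments gives only N(1 − f). Ethidium cannot restore the missing term, because it misses cells with intact membranes.

N must therefore come from cell bodies. Segment calcein without nuclear seeds, add ethidium-positive cells, flag bodies visible only in transmitted light, and tally inseparable colonies separately. Assign independently segmented DNA to each body. Dividing the numbers of bodies with undetectable and fragmented nuclei by N gives f and g.

Report N, f and g beside nuclear size, which exists only for the fraction 1 − f. Because f measures missing signal, check its meaning with lamin staining after fixation.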